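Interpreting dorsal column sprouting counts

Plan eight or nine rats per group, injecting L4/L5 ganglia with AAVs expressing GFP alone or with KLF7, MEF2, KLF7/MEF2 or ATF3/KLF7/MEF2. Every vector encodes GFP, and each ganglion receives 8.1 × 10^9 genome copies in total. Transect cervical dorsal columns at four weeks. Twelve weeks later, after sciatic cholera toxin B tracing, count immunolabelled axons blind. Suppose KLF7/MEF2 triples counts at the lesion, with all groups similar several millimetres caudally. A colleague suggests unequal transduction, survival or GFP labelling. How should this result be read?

The informative detail is that counts are similar several millimetres caudal to the lesion. Axons at that level lie beyond most dieback, so they measure the supply of labelled fibres approaching the injury. That number already reflects how many neurons were transduced, how many survived and how well their axons were labelled.

For the colleague's explanation to work, KLF7/MEF2 animals would need about three times as many visible axons entering the region, and the excess would appear caudally too. It does not. A labelling difference would have to emerge only in the last few millimetres of axons that have carried GFP for several centimetres, which is unlikely with immunostaining sixteen weeks after injection. Matched vector doses, a shared reporter and blind counting further support the comparison.

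Express each rat's lesion count as a fraction of its own caudal count, then compare groups using the rat as the unit and correcting for multiple comparisons. With similar denominators, the roughly threefold effect will remain. The cholera toxin B tracing provides the usual check on lesion completeness, since label in the gracile nucleus identifies spared fibres.

The result shows that KLF7/MEF2 increases the number of axons at the lesion for a given labelled population, consistent with greater sprouting, reduced retraction or both. Regeneration across the injury would be scored separately from fibres rostral to it. The increase should be read as a real effect of the combination on injured axons.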